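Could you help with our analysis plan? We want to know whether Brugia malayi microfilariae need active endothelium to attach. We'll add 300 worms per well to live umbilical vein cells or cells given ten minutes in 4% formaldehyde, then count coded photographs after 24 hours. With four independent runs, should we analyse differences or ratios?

Observer bias would be most people's first question, but coding the photographs covers that.

My concern is that your only reference has undergone a harsh treatment. A procedure meant to remove one property can introduce another, which then contaminates every comparison. Pharmacologists meet this when they age the nitric oxide donor S-nitrosocysteine to make a blank: the spent stock can nearly abolish receptor responses in brain sections, probably through breakdown products.

Your fixed cells may likewise gain something, binding at least ten times as many worms as live ones. Either analysis would then suggest that cell activity hinders attachment. Reports from different labs are mixed, so test this in yours, with fixed wells as a separate surface experiment.

For your actual question, give unfixed cells sodium azide for two hours at 37°C, followed by five warm PBS washes. Titrate to the lowest dose that leaves them inactive but confluent, checking again at 24 hours because they can recover. Then analyse ln(azide/live) by run, and claim equivalence only if the ratio's 90% confidence interval fits within a preset margin.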